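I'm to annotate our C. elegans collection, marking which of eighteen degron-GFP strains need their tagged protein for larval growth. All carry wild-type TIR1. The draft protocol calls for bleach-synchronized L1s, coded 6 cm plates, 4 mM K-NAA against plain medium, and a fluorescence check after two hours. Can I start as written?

Every "not needed" entry would depend on a single compound, with a faded marker as its guarantee. But compounds that erase a marker equally well needn't do the same thing to an animal, and then a negative partly records which bottle was opened.

K-NAA and IAA are such a pair. One target can stop larvae on IAA yet let them mature on K-NAA, with GFP disappearing at least as quickly. Nobody knows why. My errors would be essential proteins listed as dispensable, and people would trust the catalogue without retesting.

Simply switching won't do, because neither auxin always has the stronger effect. I'll give every strain, and the TIR1-only parent, four conditions: 4 mM IAA, matched ethanol, 4 mM K-NAA and plain medium. I'll stage at least 100 animals on each daily for four days and examine adult gonads. An entry will read "no requirement detected" only when both auxins give verified depletion and normal development.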